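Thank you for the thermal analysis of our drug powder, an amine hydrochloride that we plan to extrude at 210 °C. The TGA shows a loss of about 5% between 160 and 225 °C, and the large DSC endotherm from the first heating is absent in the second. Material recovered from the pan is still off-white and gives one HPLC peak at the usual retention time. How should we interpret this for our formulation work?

My best bet is that the salt melts and loses some hydrogen chloride, leaving partly free base, so I wouldn't yet treat it as stable at 210 °C. Salt and base give the same HPLC peak because the mobile phase sets their ionisation, and conversion needn't change the colour. For a monohydrochloride of 350 g/mol, complete HCl loss is about 10% by mass, so 5% could mean half has converted. That could reduce solubility, degrade a polyester carrier and corrode the extruder.

The missing endotherm proves little by itself, since an intact salt can cool to a glass. Look for a glass transition in the second heating.

To identify the loss, hold 50 to 100 mg at 210 °C under vented nitrogen for your expected residence time. Reweigh it, then measure chloride by titration or ion chromatography and drug by quantitative HPLC, alongside unheated powder.

- A lower chloride to drug ratio indicates HCl loss. Cloudiness in water that clears with acid is a quick supporting sign.
- An unchanged ratio with less drug recovered suggests evaporation, or breakdown to products your method misses. Either calls for less heat.
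- Full recovery of both points to bound water or solvent, though this is less likely at such temperatures. Confirm by Karl Fischer or headspace GC, and dry before use.

TGA coupled to FTIR or MS, if available, can identify the gas directly.

For the next extrusion, aim for 150 °C or below, using a plasticiser or a polymer that processes cooler, such as Soluplus or copovidone for fast release, or polycaprolactone for sustained release. The drug need not melt to be dispersed. Keep residence to a few minutes, allow for shear heating and avoid basic excipients.

Confirm your chosen temperature with a 15 minute isothermal TGA on the blend, then check chloride, assay and dissolution on the extrudate. Base sink conditions on the heated powder's solubility, with enough medium to dissolve three times the dose, or you may understate release. If that volume is impractical, try a surfactant such as 2 wt% Tween 20, with plain medium alongside. If 210 °C is unavoidable, consider a more thermally stable salt or loading the drug after extrusion.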